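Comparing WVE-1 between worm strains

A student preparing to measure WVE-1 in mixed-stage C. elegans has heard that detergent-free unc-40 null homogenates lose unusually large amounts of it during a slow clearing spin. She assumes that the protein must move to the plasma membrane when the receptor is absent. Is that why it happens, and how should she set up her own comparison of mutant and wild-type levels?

The effect is established, but its cause is not. Ten minutes at 1,000 rpm can pellet more than half the WVE-1 from an unc-40 null homogenate, over twice the wild-type share. The supernatant then suggests a loss, although uncleared mutant adults contain slightly more of the protein.

The extra WVE-1 may be attached to plasma membrane or large organelles. It could also be trapped in unbroken tissue or embryos, because strains can differ in breakage and stage composition. A stronger pellet band therefore does not demonstrate relocation.

The correct measurement is the same under either explanation. Save uncleared input, spin the remainder, and resuspend each pellet to the volume of its supernatant. Blot equal volumes for WVE-1 and a soluble control. Verify that pellet plus supernatant matches the equivalent input, and express the pellet as a fraction of that sum. If the soluble control shifts as well, or a new preparation disagrees, suspect uneven breakage and start by trying matched stages and more thorough homogenization.

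The student should compare levels in the uncleared input and describe the shift as increased pelleting, without assigning it to a membrane.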